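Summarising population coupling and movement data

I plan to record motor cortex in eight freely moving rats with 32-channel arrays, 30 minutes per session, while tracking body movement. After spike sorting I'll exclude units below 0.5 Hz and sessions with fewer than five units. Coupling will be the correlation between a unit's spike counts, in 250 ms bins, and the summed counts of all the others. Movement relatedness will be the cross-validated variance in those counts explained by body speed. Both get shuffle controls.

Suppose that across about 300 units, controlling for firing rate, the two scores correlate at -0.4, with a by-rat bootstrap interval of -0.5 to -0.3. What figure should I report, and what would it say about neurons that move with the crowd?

The first thing I'd consider is the bin width. At 250 ms you merge millisecond synchrony with slower shared fluctuations, so finer bins could rank some neurons differently. To undermine your result, though, that would have to substantially reverse the ranking, which is unlikely because cortical population coupling draws heavily on fluctuations lasting tens to hundreds of milliseconds. Your bins also suit body speed and slowly firing units. They set the timescale of the claim without giving a reason to expect a spurious negative correlation.

I'd also consider that both scores come from the same counts. Noisy, sparse units tend to score low on both, and a speed signal shared across the population tends to raise both. Those effects mostly push the correlation positive, and you have controlled for rate, so they are poor explanations for -0.4. Differences between animals could contribute, but one or two odd rats would generally produce a much wider by-rat interval, and you have no treatment pushing sessions into different states.

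Report the rate-adjusted correlation of -0.4, with a by-rat bootstrap interval of -0.5 to -0.3, from about 300 units in eight rats, using 250 ms bins. It says that, at comparable firing rates, neurons that move with the crowd tend to have less of their activity explained by body speed, while more independent neurons tend to track speed better. This is a moderate association, accounting for roughly 16% of the rate-adjusted variance, so plenty of individual neurons will be exceptions.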